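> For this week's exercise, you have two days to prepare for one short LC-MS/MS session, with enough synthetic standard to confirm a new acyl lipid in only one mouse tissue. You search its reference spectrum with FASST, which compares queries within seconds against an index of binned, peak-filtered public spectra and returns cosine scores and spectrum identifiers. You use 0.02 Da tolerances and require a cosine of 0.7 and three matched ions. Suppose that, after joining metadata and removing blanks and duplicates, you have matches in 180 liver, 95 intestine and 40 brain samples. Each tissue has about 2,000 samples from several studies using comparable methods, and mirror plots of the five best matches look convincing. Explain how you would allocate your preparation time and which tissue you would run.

Liver leads on 180 matches, but let's trace what earns a sample a place in that count. Something with the right precursor mass has to be fragmented, its spectrum has to be binned and stripped of some peaks, and whatever remains has to resemble our standard in at least three ions. Could that happen more often in liver without our lipid being there more often?

Unequal sampling would do it, but the denominators and methods are comparable, and blanks and duplicates are gone. One unusual study could contribute, though having several per tissue makes that less worrying.

The filtering is harder to dismiss. The score describes the indexed spectrum, so peaks that would contradict our identification may have been discarded before the comparison. From general lipid chemistry, I'd also expect a few strong headgroup or acyl fragments to dominate, and an isomer or a mixed spectrum could supply those. If such an impostor is common in liver, it would recur across studies and look like reproducible biology.

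Don't the mirror plots settle that? They suggest the lipid exists somewhere, but they are the best five of 315, and our ranking depends on the other 310. If a third of the liver matches held up and most intestinal ones did, intestine would win by roughly 80 to 60. I don't know that this happens, but nothing examined so far excludes it, and the identifiers let us find out without spending any standard.

So I'd use the first day to script retrieval of the original, unfiltered spectra for all 315 matches and rescore them against the reference at the same thresholds, so that unexplained peaks count against each match. The next morning would go to viewing survivors near the cutoff in each tissue and recounting, leaving the afternoon for extraction and instrument setup.

Liver is still my best guess, with only moderate confidence, but I would run whichever tissue has the most matches after rescoring, and leave the samples frozen until then.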